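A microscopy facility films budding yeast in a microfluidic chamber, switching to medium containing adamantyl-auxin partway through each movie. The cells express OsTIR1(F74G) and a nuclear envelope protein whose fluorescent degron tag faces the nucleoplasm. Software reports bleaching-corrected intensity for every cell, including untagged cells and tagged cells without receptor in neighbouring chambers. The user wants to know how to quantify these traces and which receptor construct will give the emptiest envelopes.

Each trace arises from autofluorescence plus tagged protein, whose amount reflects synthesis balanced against removal. Untagged cells supply the background B. Receptor-free tagged cells supply N, making N − B the undisturbed amount.

The receptor acts in two stages. Before the switch, leaky degradation leaves a = (F(0) − B)/(N − B), so basal loss is 1 − a. Afterwards, induced degradation leaves r = (F(t) − B)/(F(0) − B). Their product, ar, is the share of normal protein still present. A good construct keeps a near one and r near zero.

Maximising receptor looks like the way to shrink r, but that works only while receptor is limiting. At ADH1 levels it no longer is. Moving to TDH3 can lower a and raise r, spoiling both aims.

Start with ADH1, perfuse 0.5 µM adamantyl-auxin and image frequently. For targets near the 80th to 90th abundance percentile, r can reach about 0.1 by 30 minutes and below 0.05 by 60. These values come from few proteins, so compare a and r across promoters, including weak RNR1, in your chamber.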